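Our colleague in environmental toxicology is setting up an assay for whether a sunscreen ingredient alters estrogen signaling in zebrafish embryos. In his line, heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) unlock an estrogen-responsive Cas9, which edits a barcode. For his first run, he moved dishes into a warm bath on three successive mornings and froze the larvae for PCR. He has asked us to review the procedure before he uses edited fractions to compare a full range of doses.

The most important change is to replace the morning shocks with many short pulses in continuous 4-OHT. A shock probably supplies CreERT2 for too little time to recombine many cells, and three distant shocks are hardly better than one. Cells that keep the stop cassette cannot report anything. In a responsive tissue, frequent pulsing can make the difference between editing a small minority of barcodes and editing most, with little apparent cost in survival.

He should pilot these steps.

1. Warm embryos to 37°C for 35 minutes at 8 hours post-fertilization (hpf).
2. Leave them overnight at 28.5°C in 10 µM 4-OHT.
3. At 24 hpf, transfer barcode carriers to PCR tubes, one per tube, in 100 µl of embryo medium containing 10 µM 4-OHT.
4. Program 16 cycles of 37°C for 25 minutes and 28.5°C for 45 minutes, leaving the thermocycler lid unheated. Allow about 19 hours.
5. Replace the drug solution after the fourth cycle.
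6. Near 48 hpf, return embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C.
7. Wash and raise them, following any Cas9 fluorescent marker to estimate the recording window.
8. On day three, look for shifted barcode bands, then quantify by sequencing.

This schedule has limited support from a different recorder. He should include once-shocked siblings and siblings cycled without 4-OHT, which should remain unedited, and count survivors through day six. A specificity control needs pathway inhibition throughout induction. Because 4-OHT itself acts on estrogen receptors, he must also confirm that a known estrogen still raises editing, and keep 4-OHT identical across doses.

Cycling favors deletions across several target sites, so he should preserve short amplicons during cleanup and report the unmappable share, which may be around a fifth. Independently arising identical edits would confuse clonal tracing, but they are acceptable for his edited-or-unedited score.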